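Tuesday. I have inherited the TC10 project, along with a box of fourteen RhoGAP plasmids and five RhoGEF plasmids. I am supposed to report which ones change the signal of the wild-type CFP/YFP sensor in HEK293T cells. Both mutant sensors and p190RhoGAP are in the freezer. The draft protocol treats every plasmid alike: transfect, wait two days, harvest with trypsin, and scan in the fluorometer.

I need to think about where the signal starts. Overexpressed TC10 sensor sits near its ceiling in attached HEK293T cells, and trypsinizing sends it to the floor. Under this draft, all fourteen GAPs could look dead. Treating the tubes alike will not give me back the range, and I cannot count on ice to hold it.

So I will split the box. The GAP transfections go on coated, clear-bottomed plates and stay there. At 48 hours I will fix them in place with 3.7% formaldehyde for 15 minutes, wash with PBS and read from below, keeping live wells to check the fixation.

My R is blank-subtracted emission at 527 nm over 475 nm. Before believing any negative, I want (R − R_inactive)/(R_active − R_inactive) near one for sensor alone, plus a clear drop with p190RhoGAP.

The five GEFs can keep the trypsin step, since a low baseline is just what I need to see a rise. Each arm gets its own mutant controls and three independent transfections.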